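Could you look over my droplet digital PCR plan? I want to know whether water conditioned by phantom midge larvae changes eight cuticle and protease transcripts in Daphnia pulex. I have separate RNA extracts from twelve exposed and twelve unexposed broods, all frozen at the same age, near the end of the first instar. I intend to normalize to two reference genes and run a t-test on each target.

Add two assays first: chitin synthase 1 (kkv) and neverland1 (nvd1). Both climb from low after a molt to high before the next. Equally old broods can occupy different molt sub-stages, which can shift expression more than the cue does. If exposed broods lag, your t-tests will call a normal premolt transcript repressed.

1. Assay both markers in every extract, normalize to references that stay stable across molting, and take logs.
2. Plot one marker against the other and count exposed and unexposed broods in each cluster.
3. Compare only inside clusters with replicates of both, and report omissions. If there is no split, keep everything.
4. Use the markers' first principal component as a phase score, and fit `log expression ~ phase + treatment`.
5. Compare adjusted and unadjusted effects. If the groups' scores do not overlap, cue and phase are inseparable.

The evidence comes from sequencing one clone, and PCR screening is untested, so confirm that your two markers rise together. Adjustment also removes effects of any cue-induced delay, so examine the score itself if timing matters.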